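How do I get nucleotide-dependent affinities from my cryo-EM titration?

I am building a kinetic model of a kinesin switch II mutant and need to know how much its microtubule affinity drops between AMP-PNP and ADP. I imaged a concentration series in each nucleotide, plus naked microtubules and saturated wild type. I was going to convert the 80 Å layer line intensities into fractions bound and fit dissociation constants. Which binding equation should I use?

An 80 Å layer line fades when bound heads become disordered as well as when they detach, so settle your fractions bound before choosing an equation. In a simple model, 15 Å of root-mean-square axial wobble makes a full lattice look half occupied. If ADP loosens your mutant's pose, your fit could report an affinity change that never happened.

Get coverage from real-space sums, without choosing segments for visible decoration. Match defocus and protofilament number, average along the axis, and scale to the tubulin wall. Integrate the outer density M widely enough to capture blurred heads, then calculate C = (M − M_bare)/(M_saturated − M_bare). Substantial C with a faint line means the motors are attached but disordered. That is possible even in ADP, because mutations can uncouple affinity from nucleotide state.

C is not a validated affinity assay and can miss very mobile heads. Anchor it with co-sedimentation titrations in the same buffers and nucleotides, including controls without microtubules. For independent sites, then fit occupancy = [free motor]/(Kd + [free motor]).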